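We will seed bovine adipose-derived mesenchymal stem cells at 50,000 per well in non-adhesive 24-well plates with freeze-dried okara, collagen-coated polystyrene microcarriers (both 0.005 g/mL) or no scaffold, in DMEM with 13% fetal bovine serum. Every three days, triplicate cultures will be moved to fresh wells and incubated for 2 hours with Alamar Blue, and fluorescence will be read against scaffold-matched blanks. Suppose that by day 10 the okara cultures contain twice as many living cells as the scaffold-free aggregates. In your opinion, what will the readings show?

Dye exhaustion could compress the difference. Roughly, 1 mL of working reagent holds 40 nmol of resazurin, while 100,000 cells reducing 10–50 fmol each per hour consume 2–10 nmol in two hours. Saturation is therefore unlikely without severalfold further growth.

Activity per cell could also differ. Dye penetrates a 200 µm aggregate within minutes, well inside the incubation, but aggregated mesenchymal cells tend to be smaller and less active than attached ones. Erasing the difference would require aggregated cells to be twice as active as those on okara, whereas the likely bias runs the other way.

Finally, okara could bind resorufin, a loss that blank subtraction cannot correct. At 5 mg/mL, halving the signal would require binding of roughly 200 mL/g. That is strong for an anionic dye on mostly polysaccharide fibre with serum competing, so a modest loss is more plausible.

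The day 10 readings should show clearly higher blank-corrected fluorescence with okara, roughly twice that of the aggregates and possibly more. The ranking should reflect living cell numbers, although the ratio is not an exact count. Microcarriers will probably also exceed the aggregates, but their position relative to okara does not follow from the information given.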